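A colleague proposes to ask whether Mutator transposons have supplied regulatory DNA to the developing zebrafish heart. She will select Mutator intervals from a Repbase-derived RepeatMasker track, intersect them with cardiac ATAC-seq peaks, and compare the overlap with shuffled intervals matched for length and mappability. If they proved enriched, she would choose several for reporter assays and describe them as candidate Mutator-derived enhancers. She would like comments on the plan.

The enrichment test can show that these intervals favour open chromatin, but the claim about their origin rests entirely on library labels. Repbase's supposedly autonomous zebrafish Mutator entries neither match nor align with transposases of Mutator-like elements (MULEs). Her input could hold thousands of intervals and no confirmed MULE. Better shuffling or stricter hit scores would leave that untouched, so she should establish each family's identity first.

1. Retrieve the consensus for each selected family and translate it in six frames.

2. Assemble trusted transposases from diverse MULEs and other superfamilies, including hAT and P. Leave out the entries under examination so that they cannot vouch for themselves.

3. Search the translations against this set and see which superfamily best matches the catalytic DDE domain. This is the central test. To inspect candidates further, she can add them to a curated domain alignment with MUSCLE's profile option and place those that align in a maximum-likelihood tree.

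4. Put known intact and decayed MULEs, also withheld from the references, through the same search. If they fail too, she cannot treat a non-match as proof of mislabelling.

5. For families without a transposase, first try linking them to a validated family through shared termini, supported by matching target site duplication length, typically 8–11 bp. Genuine nonautonomous elements will fail the domain test. She should not demand terminal inverted repeats, which are undetectable in some true MULEs.

6. Retain the Mutator name for families with a best domain match to MULEs or a clear link. Reclassify clear members of other superfamilies, and list all remaining hits separately as unconfirmed.

If any families pass, she should run the Mutator enrichment on those alone. If none does, she should report "none confirmed", test enrichment by individual family, and describe her reporter candidates by family name without assigning them a Mutator origin.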